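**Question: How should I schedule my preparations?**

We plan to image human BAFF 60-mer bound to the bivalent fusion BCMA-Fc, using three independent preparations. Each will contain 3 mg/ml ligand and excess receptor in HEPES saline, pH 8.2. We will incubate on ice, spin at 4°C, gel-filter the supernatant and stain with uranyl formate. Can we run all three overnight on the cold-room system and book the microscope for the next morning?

**Best answer**

Your timetable depends on the product staying in the liquid during a clearing step. Such steps remove whatever sediments, wanted or not, and repetition just reproduces the loss. In detergent-free worm extracts, for instance, a debris spin pulls down membrane-bound proteins, which can then look depleted in every replicate.

Your coated particles could go the same way, leaving three preparations of free receptor and a wasted booking. With atacicept, another Fc-fusion receptor, the BAFF 60-mer complex precipitates almost completely on ice but redissolves at room temperature. The cause is unknown, so for BCMA-Fc this is only a suspicion.

Before booking, chill a small aliquot at working concentration for an hour, spin it cold, and compare matched volumes of supernatant and resuspended pellet by SDS-PAGE. If BAFF stays dissolved, keep your schedule. If it pellets, warm some pellet in the same buffer before calling it crosslinked. Should it clear, keep and redissolve all three pellets, book a room-temperature column, and leave the fractions off ice until staining.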